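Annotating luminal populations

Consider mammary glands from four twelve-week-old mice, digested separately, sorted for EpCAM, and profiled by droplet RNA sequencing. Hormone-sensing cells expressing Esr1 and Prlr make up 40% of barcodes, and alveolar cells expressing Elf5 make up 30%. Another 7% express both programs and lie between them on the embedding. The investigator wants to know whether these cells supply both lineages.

Such a cluster should first be treated as suspected doublets. Tight junctions can hold luminal neighbors together through digestion and sorting, raising estimated doublet rates to around 30%. The manufacturer's much lower figure covers only chance co-encapsulation.

Cluster each mouse separately, before integration or trajectory analysis. Score cell cycle and retain proliferating clusters marked by genes such as Mki67. Next, build a synthetic doublet by averaging the two parents' mean normalized expression profiles. Remove the suspect cluster, reporting it as putative doublets, only if all four conditions hold.

1. Its mean profile correlates with the synthetic doublet at 0.99 or above, and better than with either parent.
2. Its UMI and gene counts exceed both parents'.
3. No markers distinguish it from both parents.
4. DoubletFinder calls concentrate there, using a 20% expected rate, pN = 0.25, and pK swept per sample.

Merge the cleaned samples and repeat at 10% to catch rarer doublet clusters. These cutoffs are working choices, and rare intermediates remain possible. Claiming one requires showing both programs within individual cells, for example by in situ staining.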